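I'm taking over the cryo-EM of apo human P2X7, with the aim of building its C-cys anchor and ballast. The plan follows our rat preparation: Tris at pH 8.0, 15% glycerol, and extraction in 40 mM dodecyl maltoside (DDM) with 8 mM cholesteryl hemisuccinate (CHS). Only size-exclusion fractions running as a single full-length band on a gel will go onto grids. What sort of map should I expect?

Most people would worry about proteases clipping the long C-terminal tail, but selecting full-length fractions takes care of that.

I'm less comfortable that every number comes from work on another animal's protein. When candidates have different requirements, a fixed preparation flatters the one it suits and makes the other look inherently poor. I remember that fructose bisphosphate loses to creatine phosphate as a fuel in desalted yeast extract, yet can win in crude extract. The standard cleanup probably deprives it of something that its competitor can do without.

What my protein would go short of is sterol, since human P2X7 is known to need more CHS than rat. So I should expect good extracellular and transmembrane density that fades before the first membrane helix and after the second. I'd lose exactly the regions I'm meant to build, and with a clean gel I could easily put that down to natural disorder.

I'll change the extraction to 40 mM DDM and 17 mM CHS, which means 1.02 g DDM and 517 mg CHS Tris salt per 50 mL, with time set aside for sonication. The column buffers can stay. That should give me a complete map, although the support is qualitative and the mechanism uncertain. I'll sort a small early dataset into 3D classes, looking for ones that match everywhere except the cytoplasmic region. If many particles still lack it, CHS concentration is the first thing I'll revisit.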